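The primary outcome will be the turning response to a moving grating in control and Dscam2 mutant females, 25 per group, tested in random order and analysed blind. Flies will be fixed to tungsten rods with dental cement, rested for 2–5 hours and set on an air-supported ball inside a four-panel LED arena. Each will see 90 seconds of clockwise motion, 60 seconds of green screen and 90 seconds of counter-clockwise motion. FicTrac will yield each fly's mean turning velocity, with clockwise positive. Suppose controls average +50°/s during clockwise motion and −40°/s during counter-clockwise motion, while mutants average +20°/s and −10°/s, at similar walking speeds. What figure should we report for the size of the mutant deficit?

Let's follow a fly through the session. She is glued to a rod, waits several hours and then finds herself on a ball. She could be hungry or tired, but random order spreads the waiting across genotypes, and similar walking speeds argue against weakness large enough to explain this gap.

If she is mounted slightly askew, she veers one way whatever she sees. We can separate that from her visual response because only the response reverses with the grating. Half the sum of the two velocities gives us the bias, which is +5°/s in both groups. Half the difference gives us the response, so controls score (50 + 40)/2 = 45°/s and mutants score (20 + 10)/2 = 15°/s.

She also always sees clockwise first, so the asymmetry could instead reflect adaptation that outlasts her minute of green screen. We cannot distinguish that from bias here, but the gap between genotypes is 30°/s in both blocks, so it hardly affects our conclusion.

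We should report a deficit of 30°/s in stimulus-following turning, from 45°/s to 15°/s, which is a reduction of about 67%. We calculate the half-difference for each fly to obtain the confidence interval, and note the shared +5°/s offset separately.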